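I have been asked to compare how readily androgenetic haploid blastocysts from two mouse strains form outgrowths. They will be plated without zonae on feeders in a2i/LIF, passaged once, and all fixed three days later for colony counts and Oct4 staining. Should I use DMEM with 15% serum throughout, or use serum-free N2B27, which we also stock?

Serum with these cells gives me pause, because a condition that helps a culture begin can erode inherited marks if it is continued. Lines kept in serum plus a2i gradually lose paternal methylation at the H19 and IG differentially methylated regions, probably owing to the serum. That is why lines meant for semi-cloning keep their a2i/LIF but move to N2B27 after one or two passages.

The trouble needs prolonged culture, however, and mine ends after a single passage. The whole experiment fits inside the period when serum belongs in the medium. Starting without it would give me outgrowths that fail to passage. I will use DMEM with 15% serum, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF from plating to fixation, and count the colonies as planned.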